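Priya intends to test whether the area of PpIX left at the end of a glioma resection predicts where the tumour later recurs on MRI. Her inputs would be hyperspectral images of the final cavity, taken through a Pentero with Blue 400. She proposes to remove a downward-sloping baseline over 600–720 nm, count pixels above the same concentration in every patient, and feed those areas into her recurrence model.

Those areas could reflect bleeding as much as tumour, because blood shifts the detection limit far beyond what one cutoff can accommodate. The Pentero's background can also slope upward, in which case her baseline would probably shrink weak signals. Priya should fit PpIX and photoproducts together with a straight background of unrestricted slope, then count pixels whose PpIX amplitude exceeds its own 99.99% confidence half-width. She should enter the result as detected area, and mark blood-covered regions without a detection as unassessed in the recurrence model.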